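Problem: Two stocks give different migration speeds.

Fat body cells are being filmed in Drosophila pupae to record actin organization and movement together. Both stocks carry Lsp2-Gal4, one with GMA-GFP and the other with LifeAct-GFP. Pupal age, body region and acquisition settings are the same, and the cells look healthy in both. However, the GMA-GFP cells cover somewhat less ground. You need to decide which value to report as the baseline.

Likely cause: GMA-GFP itself perturbs migration, by an unknown mechanism. It lacks the thick bundles, internal rings and unusually stable meshwork that accompany slowing by Utrophin-GFP. Healthy appearance therefore cannot clear it, and neither can earlier use in fat body.

Remedy: Standardize on LifeAct-GFP, which has no significant effect on speed in this system.

Confirmation: That does not prove it inert, so compare it with cells carrying no actin label. Express nuclear mCherry alone and alongside the reporter, using the same driver. Record about 20 pupae of each genotype for three hours, starting around 16 hours after puparium formation, with region and frame interval matched. For corrected nuclear tracks of 90 minutes or longer, divide path length by time, and take one mean per pupa. Report (reporter speed / control speed) − 1 with a confidence interval based on those means. Also confirm by confocal that actin waves peak at the rear and the cortical meshwork keeps shifting.

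If only one genotype is feasible: Image LifeAct-GFP and state that the speeds describe reporter-expressing cells.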